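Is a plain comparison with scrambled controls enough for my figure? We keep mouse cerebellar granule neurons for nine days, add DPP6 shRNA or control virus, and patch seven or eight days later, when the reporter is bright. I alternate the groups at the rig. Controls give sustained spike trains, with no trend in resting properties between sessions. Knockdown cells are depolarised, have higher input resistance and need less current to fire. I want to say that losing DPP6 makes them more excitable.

Yes, that comparison suits your data. For each cell, take the resting potential, the smallest current step that triggers a spike, and the conductance near rest, G = ΔI/ΔV. Compare the groups while accounting for which preparation each cell came from, and show capacitance alongside.

Patching a week after transduction can cause trouble when the virus goes on at plating. The neurons are then only about eight days old and still developing electrically. Their resting properties settle at around two weeks, when DPP6 knockdown has a much larger effect on conductance. An earlier measurement understates that effect however well the controls are matched.

You added virus on day 9, so your cells were 16 or 17 days old. That is within the recommended window of days 14–18, which is counted from plating. Your controls also behave like mature cells, and you already have the expected combination of depolarisation, higher input resistance and lower threshold current. You do not need to move the recordings. Make the figure, and give both the transduction day and the recording days in its legend.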